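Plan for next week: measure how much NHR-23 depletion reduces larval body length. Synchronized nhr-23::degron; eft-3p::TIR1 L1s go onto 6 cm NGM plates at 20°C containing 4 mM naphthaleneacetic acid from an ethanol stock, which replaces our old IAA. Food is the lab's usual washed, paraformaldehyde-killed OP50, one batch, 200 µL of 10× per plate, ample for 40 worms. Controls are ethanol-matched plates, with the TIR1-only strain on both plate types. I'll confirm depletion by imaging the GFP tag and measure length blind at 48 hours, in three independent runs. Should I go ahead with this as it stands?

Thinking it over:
The new ingredient is naphthaleneacetic acid, so my first question is whether it needs anything that dead bacteria can't supply. It binds TIR1 directly and promotes degron recruitment, with no metabolic activation, and worms can take it up from the plate. The OP50 is washed, so little fixative should remain, and every group eats the same batch. Imaging the GFP tag will show whether enough compound got in.

Could 4 mM be too much? The free acid dissolves poorly in plain water, but NGM is buffered near pH 6, well above its pKa, so most will be the more soluble anion. The compound or the ethanol might affect growth independently of NHR-23. However, ethanol is matched, and the TIR1-only strain on both plate types measures the compound's own effect. Comparing the two strains on ethanol also reveals any shortening from the tag or from degradation without auxin.

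Killed food can slow development, so my controls may be somewhat younger at 48 hours than they would be on a live lawn. That would matter if I borrowed reference lengths from live-fed animals, but all my comparisons are concurrent. Nor should the faster-growing controls run out of food and narrow the difference, since there is ample concentrated suspension for 40 larvae and the experiment ends before their progeny could compete for it.

Then there is the biology of NHR-23 itself. It is needed for molting, so depletion from L1 will probably delay or arrest larvae, and they will be short partly because they have not progressed. That would complicate a claim about size at a matched stage. My question is how much depletion reduces length after a fixed time, and stalled molting is part of that effect.

None of these gives me a reason to alter the design, and I'm confident that three blind, independent runs will give an interpretable estimate. I'll go ahead next week as written and report the reduction in length at 48 hours.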